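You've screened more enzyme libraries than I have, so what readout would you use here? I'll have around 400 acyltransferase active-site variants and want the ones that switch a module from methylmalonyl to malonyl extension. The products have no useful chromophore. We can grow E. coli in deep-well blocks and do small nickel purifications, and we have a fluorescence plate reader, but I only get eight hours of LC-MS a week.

I'd use pooled LC-MS on culture extracts, because the product 14 Da lighter directly shows that the whole module accepted malonyl.

With propionate alone, scarce malonyl-CoA can hide real switches, so use a host carrying matBC (malonate import and activation) and feed 20 mM each of sodium malonate and propionate.

Grow variants individually in deep-well blocks, extract with ethyl acetate and pool in fours. Monitoring both masses at three minutes per injection, 100 pools take five hours, leaving time for controls and retesting roughly ten pools individually. First check that parent product remains detectable when diluted fortyfold, which mimics a weak pooled hit. Rank hits by both desmethyl fraction and titre against the identically fed parent. If sensitivity is poor, run singles over three weeks.

For larger libraries, prescreen purified variants for CoA release with the fluorescent thiol probe CPM, comparing both extenders in thiol-free buffer. That also reports unproductive hydrolysis, so confirm hits by LC-MS.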